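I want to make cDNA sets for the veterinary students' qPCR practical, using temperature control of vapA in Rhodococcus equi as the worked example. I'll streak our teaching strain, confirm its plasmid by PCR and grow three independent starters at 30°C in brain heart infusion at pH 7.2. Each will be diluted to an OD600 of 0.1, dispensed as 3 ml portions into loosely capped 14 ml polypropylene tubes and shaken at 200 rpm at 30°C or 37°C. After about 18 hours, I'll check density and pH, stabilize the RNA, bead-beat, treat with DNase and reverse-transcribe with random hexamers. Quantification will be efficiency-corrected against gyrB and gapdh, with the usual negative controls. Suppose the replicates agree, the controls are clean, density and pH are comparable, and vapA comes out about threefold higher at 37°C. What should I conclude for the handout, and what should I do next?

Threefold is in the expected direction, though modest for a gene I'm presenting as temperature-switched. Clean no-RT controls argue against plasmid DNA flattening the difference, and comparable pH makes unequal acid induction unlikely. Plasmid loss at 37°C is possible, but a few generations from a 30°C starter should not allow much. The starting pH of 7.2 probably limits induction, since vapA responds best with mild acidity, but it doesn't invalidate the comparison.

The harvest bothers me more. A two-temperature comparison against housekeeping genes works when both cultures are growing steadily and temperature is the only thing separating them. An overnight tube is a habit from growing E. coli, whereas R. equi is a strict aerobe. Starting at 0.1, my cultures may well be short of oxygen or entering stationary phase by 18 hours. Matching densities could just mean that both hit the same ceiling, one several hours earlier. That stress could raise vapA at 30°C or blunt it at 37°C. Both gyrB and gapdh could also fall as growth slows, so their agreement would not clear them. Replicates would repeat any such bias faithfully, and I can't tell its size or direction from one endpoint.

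Before changing the harvest, I should ask which end of the ratio is off. Is the warm culture low, or is my supposedly uninduced culture already high? Reasoning gets me as far as doubting that baseline, but one cause has emerged only from experiments with R. equi, on slim evidence so far. Growth in polypropylene, and in some other plastics, can strongly raise vapA at 30°C, depending on the lot. A contrast of around a hundredfold in glass can then shrink to a few fold while every control looks fine. Moving to flasks might not help if they were also plastic.

I'll keep threefold out of the handout and repeat at both temperatures in loosely capped glass tubes, with the starters in glass too. A parallel set in my polypropylene tubes at 30°C will show whether the vessel raised the baseline. To cover the growth concern, I'll harvest all of them at a matched phase. If glass restores the large contrast, those cultures will supply the teaching cDNA and its fold change.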